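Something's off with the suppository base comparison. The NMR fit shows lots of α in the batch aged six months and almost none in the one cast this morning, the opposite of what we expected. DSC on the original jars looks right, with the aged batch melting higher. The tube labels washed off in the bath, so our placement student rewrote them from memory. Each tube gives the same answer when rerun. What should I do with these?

The two tubes were most likely swapped when they were relabelled. Each result fits the other batch, and DSC on the original jars shows the expected order. Rerunning only shows that the measurement is repeatable, whichever name is on the tube.

Mark both tubes as identity uncertain and make new ones from the original jars. Pack small chips or cores without melting, since melting erases the crystal history, equilibrate both for about 30 minutes at the same temperature, around 20 °C, and run them with the same settings. If the aged batch now shows little α, use the new data and record the first pair as a probable mix-up. Don't just swap the labels back because the results would look better.

This morning's batch may already have lost some α, so cast a new portion the same way if you need a true fresh value, and measure it at a fixed time after casting. If you need to rescue the original data, run DSC on 5 to 10 mg from each old tube and compare the first heating curves with those from the jars. Do it today, while the batches still differ clearly.

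If the new tubes are still reversed, suspect the fit. Check that the α and stable-form outputs aren't interchanged, then overlay the raw decays, where α should look smoother and the more ordered forms show a dip or shoulder. A fit with one function per form can count some stable crystal signal as α, though that alone wouldn't explain the fresh result. Fixing the component shapes from known samples should correct it, with X-ray diffraction as the fallback. If the new tubes look right but the old aged tube truly contains α, check whether the bath was warm enough to melt it, as these bases soften in the low 30s °C.

For next time, put solvent-resistant marks on the caps and tubes above the waterline, and photograph the rack before it goes in. It's worth telling the student that this is a labelling system problem, and an easy one to fix.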